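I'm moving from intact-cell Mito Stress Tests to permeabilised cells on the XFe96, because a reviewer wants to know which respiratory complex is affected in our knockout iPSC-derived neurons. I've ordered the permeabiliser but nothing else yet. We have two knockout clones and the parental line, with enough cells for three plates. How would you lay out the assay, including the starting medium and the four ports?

I'd run a sequential electron flow assay, which reads complex I-, II- and IV-linked respiration in each well. Use mannitol and sucrose medium (MAS), containing 220 mM mannitol, 70 mM sucrose, 10 mM KH2PO4, 5 mM MgCl2, 2 mM HEPES, 1 mM EGTA and 0.2% fatty acid-free BSA, adjusted to pH 7.2 with KOH. Supplement it with 10 mM fresh pyruvate, 1 mM malate, 4 mM ADP and permeabiliser, at 1 nM if yours is XF PMP.

Starting from 180 µL, load roughly 10× stocks in BSA-free MAS at 20, 22, 25 and 27 µL. For final concentrations, port A gives 2 µM rotenone, B gives 10 mM succinate, C gives 2 µM antimycin A, and D gives 10 mM ascorbate with 100 µM TMPD, made fresh. Neutralise the substrates and ADP. Order azide as well, and include 20 mM in port D for a few wells per line to measure TMPD background.

Wash once, gently, leaving a little liquid over the neurons because they lift easily. Start immediately, skipping the usual hour's incubation and the equilibration step. Take two or three readings per stage, with 30 seconds mixing, 30 seconds waiting and two minutes measuring.

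Use the first plate to test cell density and permeabiliser dose, around 0.5 to 3 nM PMP. A strong, stable succinate response after rotenone shows that permeabilisation worked. Run all three lines on both remaining plates, with about 20 wells each spread across the plate, ideally from separate differentiations. Image beforehand for cell counts, and remember that wells are only technical replicates.

A low pyruvate rate with normal succinate points to complex I or pyruvate oxidation, so include some wells with 10 mM glutamate and malate to separate them. Check the succinate rate in those wells too before calling complex II normal. Oxaloacetate can inhibit it despite rotenone and mask a difference, and glutamate helps remove oxaloacetate, though this may matter little in your cells. Low succinate alone points to complex II. If both pyruvate and succinate rates are low with normal TMPD, suspect complex III or coenzyme Q, while low rates throughout suggest complex IV or fewer mitochondria. Starting some wells with FCCP will show whether ATP synthase is limiting.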